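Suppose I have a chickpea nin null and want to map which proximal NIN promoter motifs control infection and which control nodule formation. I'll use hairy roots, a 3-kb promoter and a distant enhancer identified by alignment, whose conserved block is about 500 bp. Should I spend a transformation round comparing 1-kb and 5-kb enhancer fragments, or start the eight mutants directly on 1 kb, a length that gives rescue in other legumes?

Best answer: The second option lets an alignment set the boundaries of the part on which every later test depends. Sequence outside a conserved block can still contribute, probably through additional binding sites or spacing. Without it, a construct may pass a rescue test while being so marginal that one more change brings down several functions at once.

Your 1-kb fragment could be in that state, in which case a motif needed for infection might seem necessary for nodule formation too. This is only a suspicion in chickpea. In Lotus NIN, however, mutating the Cyclops-binding element abolishes nodules with a 1-kb enhancer and spares them with 5 kb, although both lengths rescue when the promoter is intact.

Spend the round on the comparison. Keep a little over 2 kb on either side of the block for the long version, treating that as a starting size, and include wild-type controls. For each construct, record the fraction of transgenic root systems with infection threads, with any nodules and with infected nodules, using fluorescent rhizobia and some sections. Good thread rescue alone can hide poor nodulation. Build the eight mutants on whichever fragment comes closest to wild type on every measure, and retest any that loses both processes with a longer enhancer before calling its motif essential for both.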